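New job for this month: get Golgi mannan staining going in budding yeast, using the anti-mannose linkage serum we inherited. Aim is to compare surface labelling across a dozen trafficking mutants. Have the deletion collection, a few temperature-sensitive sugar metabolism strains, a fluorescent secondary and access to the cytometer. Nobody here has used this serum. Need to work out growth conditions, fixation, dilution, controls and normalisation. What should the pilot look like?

I'll establish the serum's specificity first, using wild type, mnn1, mnn2 and mnn9. An α1,3 serum should lose signal on mnn1, while an α1,6 serum should brighten on mnn2, whose backbone is exposed.

I'll grow cells to mid-log in YPD at 30 °C, fix in 3.7% formaldehyde for 20 minutes and leave walls intact. After blocking in PBS with 1% BSA, I'll stain a million cells for an hour at 1:100, 1:500, 1:2,500 and 1:12,500, with secondary at 1:500. Controls are unstained, secondary alone and normal serum.

I'll sonicate briefly, gate singlets of similar size and normalise background-subtracted medians to same-day wild type. High background would call for preadsorbing against the negative strain. The temperature-sensitive strains can wait, since old mannan persists after a shift. A block in precursor supply may also be incomplete, so my negative strain will be a transferase deletion that I've confirmed is negative in this stain.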